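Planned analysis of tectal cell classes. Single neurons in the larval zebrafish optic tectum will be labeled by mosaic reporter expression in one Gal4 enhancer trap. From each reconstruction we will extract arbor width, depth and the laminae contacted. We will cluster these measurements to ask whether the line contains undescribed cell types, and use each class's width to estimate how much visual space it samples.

Each reconstruction arises from a neuron expressing a driver and a reporter, and records only the branches that the reporter reveals. Anything the line does to growth or labeling can therefore recur across fish and form a convincing cluster. In adult Drosophila, partial fan-shaped body arbors occur in a split-GAL4 line where otherwise complete types are described as shortened. We will test for a similar effect in our fish.

Any established tectal types in our trap will serve as references. We will express their arbor width as a fraction of neuropil width and compare it with the same types in an unrelated line, matching reporter and age across several larvae each. Narrower references would make our new classes' widths possible underestimates. Matching references would argue against a general defect.

Each new narrow class will also be sought with a second driver, or in electron microscopy data if no driver is available. Pending that, we will list it as putative with its line and cell count, and model visual sampling with both narrow and full-sized arbors. We will name only classes reproduced independently.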